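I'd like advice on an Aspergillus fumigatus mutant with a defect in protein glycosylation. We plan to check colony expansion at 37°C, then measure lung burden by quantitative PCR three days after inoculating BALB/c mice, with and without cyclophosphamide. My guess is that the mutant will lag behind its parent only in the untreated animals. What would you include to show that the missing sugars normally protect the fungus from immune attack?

Start with two more incubator settings. Mice approach 38°C at night, and cyclophosphamide can cool them by about 1°C. In Histoplasma, a pmt2 mutant looks normal at 37°C, barely grows on agar at 38°C, and is rescued by the drug in C57BL/6 lungs, probably through cooling, although immunosuppression could be responsible. Your fungus and mouse strain differ, so take that as a reason to check.

1. Grow parent, mutant and complemented strains at 36, 37 and 38°C, on agar and in broth, verifying the medium to ±0.2°C.

2. Across at least three independent runs, divide the mutant's growth rate by the parent's at each temperature. A falling ratio that complementation corrects reveals heat sensitivity.

3. Record core temperatures in drug and vehicle groups, day and night, from before dosing until harvest.

4. Within each group, calculate mean log10 parent burden minus mean log10 mutant burden. A smaller gap under treatment shows rescue.

Make the immune argument only if the mutant's relative growth and viability hold steady across the temperatures your mice actually reach.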